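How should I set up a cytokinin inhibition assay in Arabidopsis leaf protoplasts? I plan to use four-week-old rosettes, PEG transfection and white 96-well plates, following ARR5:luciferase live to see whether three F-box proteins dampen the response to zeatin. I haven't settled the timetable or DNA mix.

Best answer: Your reporter can accumulate before the stimulus arrives, and you need a rise big enough to shrink measurably. Product made in advance can bury new output, and a scarce relay component can keep that output small. Either could make your F-box proteins look inactive.

In suspension-culture protoplasts, an overnight rest hides most induction, probably through accumulated luciferase. Even fresh transfections respond weakly without an added B-type response regulator such as ARR2. Leaf cells may differ, so pilot both choices.

Start from 3 µg reporter and 1 µg ARR2 plasmid per 200,000 cells. Add luciferin and begin reading six hours after transfection, give 1 µM trans-zeatin or mock an hour later, and read for ten more hours. Compare this with eight-hour and overnight starts, using 0, 0.5, 1 and 2 µg ARR2. Keep whichever gives the largest zeatin-minus-mock area relative to replicate scatter.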